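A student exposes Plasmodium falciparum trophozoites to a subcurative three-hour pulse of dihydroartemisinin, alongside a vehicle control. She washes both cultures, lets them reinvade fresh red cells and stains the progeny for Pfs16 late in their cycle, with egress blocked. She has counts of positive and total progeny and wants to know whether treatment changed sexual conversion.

**When can Pfs16 exaggerate conversion?**

It can do so when rings receive dihydroartemisinin and are stained within that cycle. Positivity may rise without extra gametocytes developing, so day-4 morphology or an independent reporter must confirm it.

**Does that describe her experiment?**

No. She treated trophozoites and scored their progeny after reinvasion. In the cycle following exposure, Pfs16 is a reasonable measure of conversion.

**How should she analyse her counts?**

She should calculate 100 × Pfs16-positive progeny / total progeny for each culture, then compare treated with vehicle across biological replicates, as usual.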